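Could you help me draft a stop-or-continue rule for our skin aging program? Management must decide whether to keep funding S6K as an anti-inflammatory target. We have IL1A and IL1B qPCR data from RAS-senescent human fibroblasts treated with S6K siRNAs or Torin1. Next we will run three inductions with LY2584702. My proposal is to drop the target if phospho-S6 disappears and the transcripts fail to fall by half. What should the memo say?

Change the rule, because it could eliminate a valid target. In this kind of senescence, LY2584702 can suppress phospho-S6 while barely lowering IL1A and IL1B. Depleting either kinase does the reverse, reducing cytokines with little movement in phospho-S6. Your stopping condition is therefore the outcome I would expect even if S6K matters.

Have the memo make two decisions.

Judge the target by whether S6K depletion reproducibly lowers the transcripts. Run combined S6K1/2 knockdown and Torin1 alongside the drug to show that the assay responds.

Judge the compound against a modest planning assumption of 20%, or 0.32 cycles. Split your three inductions between drug and vehicle for a rough standard deviation, s, of the paired ΔCt differences. Budget 9.5(s/0.32)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. An s of 0.3 would mean twelve. If only a halving is commercially useful, a confidence interval excluding it justifies dropping this compound alone.

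The evidence covers one inhibitor in one fibroblast model, so pilot other inhibitors or degraders separately.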